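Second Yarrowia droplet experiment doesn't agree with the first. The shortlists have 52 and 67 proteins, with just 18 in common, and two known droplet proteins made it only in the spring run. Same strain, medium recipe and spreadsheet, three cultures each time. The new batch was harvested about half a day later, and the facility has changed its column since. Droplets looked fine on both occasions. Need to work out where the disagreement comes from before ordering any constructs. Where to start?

Start with the unfiltered data from both runs. My best bet is that cutoffs are exaggerating the disagreement, since with three cultures, proteins easily slip either side of a threshold. Plot spring against new log2 enrichment for every protein, highlighting both shortlists and the two known droplet proteins. If the 83 unshared hits are mostly enriched both times but narrowly miss once, the experiments largely agree. Check too whether one poor replicate, missing values treated as zeros or a misaligned spreadsheet lookup removed those two proteins.

If the changes are large and consistent across replicates, suspect the later harvest. Half a day can take Yarrowia into nitrogen depletion or lipid mobilisation, changing the droplet proteome while the droplets still look fine. Compare any OD, residual carbon and lipid records, and look for coordinated shifts in lipases and beta-oxidation enzymes. Compare ER, mitochondrial and peroxisomal markers as well, because a general rise relative to droplet markers suggests a dirtier float that needs another wash.

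The column is less likely, but easy to check. Ask the facility for peptide counts, peak widths and QC standard results from both dates. Losing mainly weak proteins suggests reduced sensitivity. Have all raw files searched together with identical settings, bearing in mind that retention shifts can upset matching between runs. If digests remain, rerunning both sets together in random order is the best test: differences that vanish came from the measurement, while those that persist came from the cultures or preparation.

Then analyse all six cultures with batch as a factor, for example in limma, and rank by consistent enrichment. Check abundance too, since a real coat protein can be abundant yet unenriched in crude algal floats. That may not hold in Yarrowia, but if your two known proteins behave this way, also admit proteins that are highly abundant in both runs and are not obvious contaminants. I would order constructs for the strongest of the 18 shared proteins and any near misses enriched both times, plus a known droplet protein as a control. If the runs really differ, hold the remaining candidates and sample three fresh cultures at both harvest times, processing everything together. Harvest by growth state from then on.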